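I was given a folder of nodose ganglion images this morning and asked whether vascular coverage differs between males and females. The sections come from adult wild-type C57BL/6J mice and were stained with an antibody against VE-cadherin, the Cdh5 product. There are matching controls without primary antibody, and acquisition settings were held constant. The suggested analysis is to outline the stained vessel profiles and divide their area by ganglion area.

Seeing Cdh5 and nodose together reminds me of the constitutive Cdh5-Cre strain, JAX 033055. Crossed to a Rosa26 stop allele, it marks nearly all nodose and lumbar dorsal root ganglion neurons, probably because the promoter fires briefly in their embryonic precursors. The DNA stays excised for life, so reporter area overstates vessel area. That would call for a NeuN count and perhaps a Tie2-Cre comparison.

These animals are wild type, though, and the signal comes from an antibody. It shows protein present at fixation. With no Cre and no stop cassette, nothing preserves a record of embryonic promoter activity, so the suggested analysis is sound.

I will check background against the controls, code the filenames, and apply one threshold throughout. VE-cadherin concentrates at junctions, so I will outline each whole vessel profile, sum those areas, and divide by the area of the ganglion. Then I will average sections within each mouse and compare the sexes using those animal means.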